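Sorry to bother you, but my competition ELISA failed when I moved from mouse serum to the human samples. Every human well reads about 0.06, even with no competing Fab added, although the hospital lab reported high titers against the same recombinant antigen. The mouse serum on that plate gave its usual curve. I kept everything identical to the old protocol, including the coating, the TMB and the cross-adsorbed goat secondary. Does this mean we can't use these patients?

Your patients' samples are very likely fine. The likely culprit is the secondary: if it's the one from the mouse protocol, it's goat anti-mouse IgG, and cross-adsorption typically removes its reactivity with human IgG. That would give exactly this pattern of a normal mouse curve and blank human wells.

Swap it for an HRP-conjugated goat anti-human IgG. Choose an Fc-gamma-specific one, because an H+L reagent would also detect your competing Fab if that is human or humanized, masking the competition. If the Fab is mouse, choose one that is also adsorbed against mouse IgG.

Before repeating the competition, run one small plate without competitor:

- Coat a few wells directly with human IgG at about 1 µg/mL and probe with each secondary. Signal with only the anti-human reagent confirms the explanation.
- Titrate each patient serum in threefold steps from 1:100, since the hospital's titers won't transfer directly to your assay.
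- Try the new secondary at two dilutions within the datasheet range, often around 1:5,000 and 1:20,000.
- Include healthy donor serum and blocked wells without antigen, because human sera often give more background than mouse sera.
- Add wells with Fab but no serum to check that the secondary ignores it, and keep the mouse serum with its own secondary as a coating control.

For the competition itself, dilute each serum to give about 50 to 70% of its maximum signal, ideally an OD near 1, because excess antibody hides inhibition. Add the Fab 30 to 60 minutes ahead of the serum, and include an irrelevant Fab. Partial inhibition would be unsurprising, as patients usually recognize several epitopes.

If the human IgG control works but the patients stay blank, ask the hospital which isotype they measured and how they present the antigen. You may need an IgM or IgA secondary, or to capture the antigen through a tag to preserve its conformation.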